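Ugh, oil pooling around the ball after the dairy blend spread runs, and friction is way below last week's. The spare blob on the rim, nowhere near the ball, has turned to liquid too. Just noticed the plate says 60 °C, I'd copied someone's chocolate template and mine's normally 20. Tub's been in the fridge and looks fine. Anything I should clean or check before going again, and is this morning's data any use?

The 60 °C setting explains it. Milk fat is fully melted by about 40 °C, so the emulsion broke and you measured mostly free oil. This morning's runs can't be compared with last week's or corrected to 20 °C. Label them with the real temperature and repeat them. The refrigerated tub is fine, but discard everything that was on the plate, since cooling won't restore its structure.

Wipe up the oil while it's still warm, including the rim and under the holder. Wash the ball, holder and pins or plate with warm water and detergent, rinse, wipe with ethanol and dry. That temperature won't hurt the cell, but if you use PDMS, fit fresh pieces if you have them, as it can retain some oil.

Reload your own method rather than editing the chocolate one, because the load, speeds and timings may differ too. Let the cell reach 20 °C and sit for another 10 to 15 minutes, since the ball and holder lag behind the sensor. Then redo your usual zeroing.

Run one fresh loading with a spare blob on the rim again. If the blob holds its shape and the curve falls within last week's scatter, carry on. If it melts, the cell is still warm. If it holds but friction stays low, suspect leftover oil, clean again and check with your reference oil.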